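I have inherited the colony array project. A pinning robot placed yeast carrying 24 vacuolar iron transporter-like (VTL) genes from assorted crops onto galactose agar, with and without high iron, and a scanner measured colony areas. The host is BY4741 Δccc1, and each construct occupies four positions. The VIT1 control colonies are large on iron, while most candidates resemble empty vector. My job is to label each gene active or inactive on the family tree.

A colony on these plates gets large when the plant protein lowers cytosolic iron enough for that particular yeast to grow. Each area therefore reflects the host as well as the gene. That matters here, because a VTL can rescue Δccc1 in DY150, from the W303 lineage, while leaving the BY4741 mutant no better off. Four positions only repeat the same host four times, and good VIT1 growth does not show that a modest rescue would register. My tree could end up displaying losses of function that never happened.

I will get DY150 Δccc1 and its parent, transform the panel into the mutant, and pin again. Each plate needs the parent with empty vector, the mutant with empty vector and the mutant with VIT1. Once those separate on iron, I will compare each candidate with the empty-vector mutant, checking that it grows without added iron too.

Little is known about how many VTLs behave this way, and comparing the two arrays will tell me for ours. For now, the small colonies get the label "no complementation in BY4741, inconclusive".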